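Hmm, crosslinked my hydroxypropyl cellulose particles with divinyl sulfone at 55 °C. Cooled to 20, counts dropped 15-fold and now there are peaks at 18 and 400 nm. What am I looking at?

Most likely you have largely dissolved particles. The 18 nm peak fits free HPC chains, and the 400 nm peak is either a few swollen microgels or loose aggregates. Swelling alone lowers the counts, but wouldn't create the small peak. Since DLS strongly favours large objects, seeing 18 nm at all suggests that much of the mass is free polymer.

Run uncrosslinked HPC at the same concentration and at 20 °C, as it can show a slow mode of its own. If it matches, you have little crosslinking. If the 400 nm peak is unique to your product and survives dilution and a night in the cold, you have some real microgels.

Check the pH first, because divinyl sulfone needs about pH 12 to react efficiently with hydroxyls. Try 10 to 50 mM NaOH and keep the mixture above its cloud point throughout, for several hours or overnight. If it was already that alkaline, extend the time, then double the divinyl sulfone using fresh reagent added in portions, since it also hydrolyses in base. It is highly toxic, so keep it in the hood.

Next time, cool an aliquot before the whole batch, and neutralise and dialyse only once the particles survive that test.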